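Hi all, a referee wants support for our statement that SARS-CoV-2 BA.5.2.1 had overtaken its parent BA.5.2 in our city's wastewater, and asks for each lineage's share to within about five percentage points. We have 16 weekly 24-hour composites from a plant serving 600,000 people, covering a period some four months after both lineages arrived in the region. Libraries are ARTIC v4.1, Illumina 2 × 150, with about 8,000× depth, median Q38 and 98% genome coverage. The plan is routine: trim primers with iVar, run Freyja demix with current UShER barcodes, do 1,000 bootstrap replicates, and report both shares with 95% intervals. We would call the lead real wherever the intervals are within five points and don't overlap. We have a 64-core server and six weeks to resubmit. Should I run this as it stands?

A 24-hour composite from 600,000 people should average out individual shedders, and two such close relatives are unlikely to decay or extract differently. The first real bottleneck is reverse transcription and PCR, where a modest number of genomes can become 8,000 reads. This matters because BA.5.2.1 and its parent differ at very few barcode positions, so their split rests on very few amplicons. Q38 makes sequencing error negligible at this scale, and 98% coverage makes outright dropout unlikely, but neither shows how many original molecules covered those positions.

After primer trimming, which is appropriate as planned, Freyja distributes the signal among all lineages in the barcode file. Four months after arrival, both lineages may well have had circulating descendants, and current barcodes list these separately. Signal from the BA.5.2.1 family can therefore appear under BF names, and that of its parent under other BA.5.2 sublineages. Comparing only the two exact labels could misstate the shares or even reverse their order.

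Summing by ancestry repairs this only if the signal landed in the right family to begin with. Named descendants are just part of the diversity. Unnamed ones also carry extra mutations, sometimes shared with the other family, and a single barcode per lineage cannot represent them. Any abundance pushed across that boundary stays misplaced after summing, and resampling against the same barcodes will not show it.

How much crosses cannot be worked out from depth or quality. The little experimental evidence available indicates that errors between parent and child can exceed the five points requested, and that they shrink markedly when actual genomes are fitted first.

The plan should therefore change. Use WEPP to select and fit haplotypes from the full mutation-annotated tree covering these weeks, then sum them into BA.5.2.1 with all descendants, including BF names, and the rest of BA.5.2. Test this particular split on simulated mixtures of diverse regional genomes in known proportions. Because simulation leaves the number of starting molecules unknown, also repeat a few decisive extracts from reverse transcription onward. Report five-point accuracy only where simulation error and repeat variation together allow it, and call the lead real only where it exceeds them.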